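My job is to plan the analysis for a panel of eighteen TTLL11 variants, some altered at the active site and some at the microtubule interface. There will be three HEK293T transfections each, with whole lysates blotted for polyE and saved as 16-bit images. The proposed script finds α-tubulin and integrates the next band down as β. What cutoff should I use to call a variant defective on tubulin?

Before choosing a number, I need to know what feeds it. "Next band down" names a molecule purely by where it stops. In a mixture, something else can stop there too, and its signal goes to whatever I expected. People selecting self-cleaving DNA meet this when intact strands fold up, run alongside the cut product and get scored as catalysts.

My antibody detects glutamate chains regardless of their carrier. In these cells, TTLL11 also modifies an unidentified substrate between α and β, just where the script will look. That signal survives mutations in microtubule binding. I could catch the dead enzymes, pass the interface mutants as healthy, and conclude that the interface hardly matters. No cutoff would repair that.

So the script needs β's position from a β-tubulin antibody. I'll request tubulin-separating gels, with α and β stained in a second channel, and keep the middle band in its own box. With R as β polyE over total tubulin, I'll report (R_mutant − R_empty)/(R_wild-type − R_empty) at comparable expression. Binding-defective I594W should lose β signal while keeping the middle band. Once I've confirmed that, I'll set the cutoff from the spread of the wild-type β values.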